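When you differentiate XY mouse embryonic stem cells with the fetal ovarian somatic cell protocol, you might expect the Y chromosome to make them testicular. Instead, they become female-like, with high Foxl2, incomplete Amh induction and almost no Sertoli-like cells. Raising FGF9 from 2 to 100 ng/mL on day 4 makes no notable difference.

Whether weak Sry expression or lingering WNT activation causes this isn't established, but adding the WNT inhibitor IWR1 shifts the cells toward a male fate. Cells high in both Nr5a1 and Sox9 then emerge by day 6 and increase by day 8. Amh, Dhh and Hsd17b3 rise, while Foxl2, Fst and Rspo1 fall. Use IWR1 itself, because it isn't established that other WNT inhibitors work here.

1. Follow the ovarian protocol until day 4, counting from aggregation of epiblast-like cells. Keep CHIR99021 at 14 μM for the first two days, because WNT activation is still needed then to induce Nr5a1.
2. Use 10% or 15% KnockOut Serum Replacement. The evidence that 10% works better is anecdotal.
3. On day 4, add 20 μM IWR1, with BMP4 at 20 ng/mL and FGF9 at 2 ng/mL. In your first run, include a vehicle control.
4. On day 8, count Nr5a1-high, Sox9-high cells, and measure Amh and Foxl2 in Nr5a1-positive cells. IWR1 is working if double-positive cells and Amh rise and Foxl2 falls relative to vehicle. The count alone can overestimate Sertoli cells, because a related Pax8-positive lineage shares both markers.
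5. The cultures remain mixed, so sort PDGFRα-negative cells that are high for Nr5a1 and Sox9 reporters.

In cultured neonatal mouse testes depleted of their own Sertoli cells, the sorted cells rebuild the seminiferous epithelium. Most well-engrafted tissues produce haploid cells. Injecting the round spermatids into oocytes can give fertile offspring, though this is known from a single case. These cultures do not produce mature sperm, and the induced cells have not yet yielded testicular organoids.

Sertoli markers also appear in other mouse embryonic stem cell lines, judging by unquantified staining, but function is established for only one reporter line. Whether the recipe carries over to human cells, induced pluripotent cells or living animals isn't established. For ovarian somatic cells from XX lines, the original protocol remains the right choice.

If IWR1 does not shift your markers toward male, check Nr5a1 induction and the inhibitor dose. If it does, adopt it.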